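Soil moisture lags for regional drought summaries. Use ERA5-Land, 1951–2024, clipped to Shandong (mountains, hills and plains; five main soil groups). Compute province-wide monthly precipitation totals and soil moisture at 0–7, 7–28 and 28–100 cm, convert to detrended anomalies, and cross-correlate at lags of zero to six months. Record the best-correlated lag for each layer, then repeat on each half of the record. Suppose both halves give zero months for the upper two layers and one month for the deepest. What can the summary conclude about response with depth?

Suppose the summary proved wrong even though both halves of the record agreed. The cause would have to be something the halves share, such as spatial pooling, monthly averaging or the land model.

Pooling could blend fast-draining hill soils with more retentive plain soils, giving a lag that fits neither exactly. To overturn the depth ordering, however, large areas would need to respond sooner at depth than at the surface, or the layers would need to be dominated by very different areas. Every layer here covers the same grid cells, and the model wets each column from above. Texture can change the length of the delay but is very unlikely to reverse it. The pooled lag remains a fair regional description, although it need not hold for each soil group.

Monthly averaging matters more for the wording. Delays of hours and of a week or more can both appear as zero. Rain late in a month also affects the following month's mean moisture more than its own, particularly in a layer with long memory. The one-month peak therefore reflects storage as well as infiltration and is not a travel time.

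Finally, ERA5-Land soil moisture is simulated from the same precipitation used in the correlation, without irrigation or a water table. Actual timing on irrigated plains could differ appreciably, and split-record agreement cannot reveal that. This limits local application but gives little reason to doubt a slower response at depth.

The summary can conclude that, in ERA5-Land averaged over Shandong, moisture anomalies at 0–28 cm track precipitation most closely in the same month, while those at 28–100 cm track it most closely about one month later, in both halves of 1951–2024. The deepest layer responds more slowly, and any difference between the upper two is unresolved at monthly resolution.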